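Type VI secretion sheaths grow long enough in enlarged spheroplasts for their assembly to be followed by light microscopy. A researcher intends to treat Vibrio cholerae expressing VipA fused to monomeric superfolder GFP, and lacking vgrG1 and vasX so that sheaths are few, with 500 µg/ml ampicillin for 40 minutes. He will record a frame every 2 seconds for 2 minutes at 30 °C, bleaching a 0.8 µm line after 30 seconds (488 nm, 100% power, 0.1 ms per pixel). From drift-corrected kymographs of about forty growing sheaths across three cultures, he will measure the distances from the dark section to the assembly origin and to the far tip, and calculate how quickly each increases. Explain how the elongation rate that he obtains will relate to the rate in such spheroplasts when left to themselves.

The rate he obtains should closely match the elongation rate in unbleached spheroplasts under the same conditions.

The sheath is anchored at its baseplate and grows by adding subunits at the far end. Subunits already incorporated stay in place, so the dark section acts as a fixed mark. Its distance from the origin should remain constant, while its distance from the far tip increases at the elongation rate. Drift correction removes movement of the field, and frames every 2 seconds are ample for growth lasting tens of seconds or longer.

A pulse at full laser power raises the possibility of photodamage. To alter the rate, however, it would have to disrupt the growing tip, break the sheath or appreciably harm the cell. The exposure is only 0.1 ms per pixel along a 0.8 µm line, a small part of an enlarged spheroplast, and it marks polymer that has already assembled behind the tip. Bleaching destroys GFP's chromophore and generally leaves the protein it is fused to structurally intact. Most of the soluble subunit pool is untouched, and bleached subunits can still polymerise. Sheaths already growing during the first 30 seconds also provide their own comparison, since any slowing would appear as a change in the kymograph's slope at the pulse.

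He can therefore report the rate of increase of the mark-to-tip distance as the normal elongation rate in these spheroplasts at 30 °C.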